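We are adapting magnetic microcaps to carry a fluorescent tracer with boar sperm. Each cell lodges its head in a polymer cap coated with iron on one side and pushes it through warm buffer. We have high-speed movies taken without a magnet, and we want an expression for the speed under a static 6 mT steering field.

A track accumulates beat by beat, so v = f × d, where f is beat frequency and d is distance per beat. Therefore v_on = v_off × (f_on/f_off) × (d_on/d_off).

Unchanged drag suggests that both ratios equal one. However, d also depends on the flagellar waveform, which probably changes when the field restrains the head's side-to-side rotation. For capped bull sperm at 5–10 mT, expect steady f and larger d, giving v_on ≈ 1.6 × v_off.

That factor has thin support and may differ in boar. Measure both ratios by filming the same swimmers with your field off and on.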